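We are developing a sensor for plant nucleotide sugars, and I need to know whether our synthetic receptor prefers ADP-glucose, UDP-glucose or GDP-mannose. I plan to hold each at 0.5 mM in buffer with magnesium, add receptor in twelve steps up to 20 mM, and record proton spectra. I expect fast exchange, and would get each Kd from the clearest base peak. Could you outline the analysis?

Each of your compounds offers several usable protons, and you intend to keep only one. For AMP with glycine or aspartate, apparent Kd depends on the proton followed, sometimes enough to reverse a ranking. That isn't established for your receptor, but the same spectra let you check.

1. Follow every resolved, nonexchanging proton, aiming for at least two per compound. Estimate shift noise from matched, replicate samples without receptor.

2. Fit each proton to δ = δ₀ + Δδmax·f. With total receptor L and nucleotide sugar N, the bound fraction is f = [S − √(S² − 4NL)]/(2N), where S = N + L + Kd. Simplify to L/(Kd + L) only if Kd far exceeds 0.5 mM. Straight lines supply only Δδmax/Kd and cannot rank affinities.

3. Plot each log Kd, with its bootstrap interval, against that proton's largest shift change, marking curves that saturate. This locates any disagreement without explaining it.

4. If the protons agree, or only small or nearly linear shifts stray, fit one Kd per compound, with separate δ₀ and Δδmax for each proton. Show the individual values alongside, and avoid an unfiltered average. Shared fitting favors the larger shifts and works well for cyclodextrins and proteins, though that does not guarantee accuracy here.

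5. If large, saturating shifts conflict, report them separately and check pH, magnesium and referencing.

6. Repeat the ranking without each proton in turn. An omission that leaves no well-constrained curve tests nothing, so state that the value rests on one proton.

Declare a preference when the gap exceeds its uncertainty and survives every informative omission. If one reverses the order, call the ranking probe-dependent, name the proton, and measure binding by calorimetry before building the sensor.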